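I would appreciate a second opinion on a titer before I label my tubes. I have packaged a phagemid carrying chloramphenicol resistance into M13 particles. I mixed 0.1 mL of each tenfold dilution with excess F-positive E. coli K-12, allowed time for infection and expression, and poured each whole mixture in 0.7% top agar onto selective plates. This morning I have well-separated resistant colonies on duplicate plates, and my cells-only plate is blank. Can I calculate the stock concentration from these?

Yes, you can use these plates as they are. Top agar at 0.7% is a concern when the readout is plaques. A plaque becomes visible only if phage spread through the lawn over repeated rounds of infection, and stiff agar or agarose can make plaques smaller and fewer. You are counting resistant colonies. Each particle delivered its marker in liquid, before you poured, and the recipient cell then divided where it lay. Nothing had to travel from cell to cell through the gel, so there is no reason to test softer overlays.

Proceed with the standard calculation.

1. Confirm the controls. Your blank cells-only plate shows that the selection works. If the stock was not filtered, plate some without recipients to rule out resistant cells carried over from packaging.
2. Pick a dilution with roughly 30 to 300 colonies per plate. This gives reasonable precision without much overlap.
3. Count colonies both on and within the top layer. Buried ones are often smaller and lens-shaped, so use good lighting.
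4. Average the duplicates and divide by the product of 0.1 mL and the dilution. For a 10⁻⁷ dilution, that means multiplying the mean by 10⁸. You poured the entire mixture, so no further volume correction is needed.
5. Look at the neighboring dilutions, which should differ about tenfold. If they do not, check for crowding or a pipetting error before accepting the number.
6. Label the tubes in transducing units per milliliter, to two significant figures at most. A total of a hundred colonies carries about 10% counting uncertainty, before any dilution error.

Record the recipient strain, its growth phase and the infection time, and keep them the same for later batches. The result describes particles able to deliver resistance to those cells, which is the usual measure for a phagemid stock.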